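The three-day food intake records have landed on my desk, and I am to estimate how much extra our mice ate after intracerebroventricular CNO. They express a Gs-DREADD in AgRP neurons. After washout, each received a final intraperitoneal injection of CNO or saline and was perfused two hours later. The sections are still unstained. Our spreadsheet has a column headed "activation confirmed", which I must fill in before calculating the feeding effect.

If I fill that column using c-fos, I could discard good animals and distort the feeding estimate. Gs can keep AgRP-driven eating elevated for days without detectably inducing c-fos. I will stain for phosphorylated CREB instead, calculate 100 × double-positive cells / reporter-positive cells per mouse, and compare CNO with saline. Immunostaining the receptor's tag will let me judge targeting equally in both groups. No mouse gets dropped for missing c-fos. The evidence behind this is limited, so I will check both markers on adjacent sections.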